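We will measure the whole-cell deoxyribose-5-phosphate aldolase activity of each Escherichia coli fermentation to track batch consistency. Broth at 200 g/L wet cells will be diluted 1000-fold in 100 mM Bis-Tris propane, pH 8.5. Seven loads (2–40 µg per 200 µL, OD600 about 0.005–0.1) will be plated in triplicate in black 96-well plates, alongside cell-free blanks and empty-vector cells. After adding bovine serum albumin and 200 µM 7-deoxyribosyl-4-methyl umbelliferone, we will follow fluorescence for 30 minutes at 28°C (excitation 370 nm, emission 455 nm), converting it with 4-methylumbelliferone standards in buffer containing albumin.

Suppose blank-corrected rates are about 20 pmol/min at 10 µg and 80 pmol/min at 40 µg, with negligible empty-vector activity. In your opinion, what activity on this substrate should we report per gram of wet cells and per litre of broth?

What does our reader actually see? It detects free 4-methylumbelliferone, released when aldolase cleavage is followed by albumin-assisted elimination. Spontaneous breakdown or host enzymes could also release it, while cell autofluorescence would mainly add a constant offset. If our aldolase were absent, we would see the empty-vector rate, which is negligible after blank correction. We can therefore attribute the slope to the expressed enzyme.

Could the cells hide some signal by scattering light? Our standards contain no cells, so any such loss would go uncorrected. However, at an OD600 of at most 0.1, we would expect roughly a few percent, perhaps somewhat more at 370 nm, and much of the scattered light still excites dye or reaches the detector. Appreciable attenuation would also make the higher load look less active per microgram. Instead, four times the cells gives four times the rate, so scattering is too small to matter here.

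We should also check substrate supply. Each well holds 40 nmol, and the faster rate consumes 2.4 nmol in 30 minutes, or 6%, which is compatible with an initial-rate measurement.

Both loads give 2 pmol/min per µg, so we should report about 2 µmol/min per gram of wet cells (2 U/g). Multiplying by 200 g/L gives about 400 µmol/min per litre of broth (400 U/L). The dilution is already accounted for in the cell mass per well. We should label these as whole-cell activities on this substrate at 200 µM, pH 8.5 and 28°C.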